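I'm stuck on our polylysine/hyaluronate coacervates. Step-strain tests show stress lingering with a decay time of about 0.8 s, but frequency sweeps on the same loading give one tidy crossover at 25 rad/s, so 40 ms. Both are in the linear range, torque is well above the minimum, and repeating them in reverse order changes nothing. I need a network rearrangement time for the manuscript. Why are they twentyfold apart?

Your coacervate most likely has at least two relaxation modes. Even one tidy crossover lies nearer the fast time once that mode's viscosity exceeds roughly a quarter of the slow mode's, whereas the step-strain tail picks out slow modes, even weak ones.

- Fit G′ and G″ together to two Maxwell modes. A slower time near 0.8 s would confirm that the tests agree. If two fit poorly, fit the decay with several exponentials and see whether they predict the 25 rad/s crossover.
- Extend the sweep to about 0.1 rad/s, using a solvent trap. Expect a G′ shoulder or slope change near 1.25 rad/s.
- If neither check works, change the gap and retrim, since meniscus forces can mimic a slow tail.

Provided the tail holds up, report about 0.8 s, with its uncertainty, as your best measure of network rearrangement. Give the fast time and viscosity ratio too, and call 40 ms the crossover time.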